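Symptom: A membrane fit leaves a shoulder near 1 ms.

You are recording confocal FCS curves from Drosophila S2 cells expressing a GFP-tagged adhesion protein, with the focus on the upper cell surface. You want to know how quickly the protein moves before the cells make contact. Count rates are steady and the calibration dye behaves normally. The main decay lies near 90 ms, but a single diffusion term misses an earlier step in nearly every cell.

Likely cause: The focus is about 2 µm deep and the membrane only about 10 nm thick, so tagged protein moving on internal membranes also contributes. This requires no free GFP. Absorbing the shoulder into a blinking exponential would exaggerate the dark fraction and count internal molecules as surface protein.

Fix: Refit with slow 2D diffusion, fast 3D diffusion and microsecond photophysics:

G(τ) = (1/N)[1 − T + T·exp(−τ/τT)] × [(1 − f)/(1 + τ/τslow) + f/((1 + τ/τfast)√(1 + τ/(s²τfast)))] + G∞

N is the apparent particle number, T the dark fraction, f the fast amplitude fraction and G∞ the offset. Fix the axial-to-lateral ratio s by calibration, and start τT at 5–10 µs, keeping it well below τfast. Surface mobility is w₀²/(4τslow), where w₀ is the lateral focal radius.

Confirm: This interpretation comes from adrenergic receptors, so test it on your protein by doubling the pinhole diameter. Diffusion times should lengthen. If the shoulder stays put, treat it as photophysics. Compare fits by weighted residuals, since adjusted R² can favor the wrong one.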